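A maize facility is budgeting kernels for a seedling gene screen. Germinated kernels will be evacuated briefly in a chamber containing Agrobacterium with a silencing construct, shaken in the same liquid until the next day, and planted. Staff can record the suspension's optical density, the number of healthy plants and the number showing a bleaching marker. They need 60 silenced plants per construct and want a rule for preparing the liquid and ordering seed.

Most people would prepare the familiar OD600 of 1.0, measure the success rate and buy enough kernels to compensate. That treats the rate as fixed, although density can change it greatly.

Follow N kernels through treatment at density d. A fraction s(d) become healthy plants, and a fraction q(d) of those are silenced. The expected harvest is N × s(d) × q(d), so:

N = 60 ÷ [s(d) × q(d)].

Adding bacteria initially improves delivery. With overnight exposure, further additions can lower the product, for reasons that remain uncertain. The smallest seed order therefore tends to come from a fairly dilute suspension, with about 0.3 a reasonable starting point for vacuum-treated maize.

That figure may shift with the line or chamber. Estimate the product in replicated lots at 0.2, 0.3, 0.4, 0.6, 0.8 and 1.0, changing nothing else. Prepare each using stock volume = bath volume × d ÷ stock OD600. Use equally dense empty-vector lots to distinguish injury from marker bleaching. Calculate N from the largest product, allow some spare kernels, and confirm transcript loss by RT-qPCR.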